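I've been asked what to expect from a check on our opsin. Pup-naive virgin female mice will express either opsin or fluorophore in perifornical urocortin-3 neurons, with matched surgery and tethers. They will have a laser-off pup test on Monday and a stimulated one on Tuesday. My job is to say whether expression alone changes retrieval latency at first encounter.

Surgery might slow retrieval, but both groups undergo the same operation.

I do notice that practice precedes the manipulation. That can hide an effect if the behaviour becomes entrenched before it is challenged. With these neurons, a virgin's unstimulated first encounter can leave her parental under later stimulation, probably through learning.

That may well happen by Tuesday. My answer, though, comes entirely from Monday, when every female is still new to pups, and later resistance cannot change a latency already recorded.

I'll keep the schedule and compare Monday's latencies, censoring those of non-retrievers. If expression is harmless, I expect similar distributions in both groups, and I'll report the difference with its confidence interval.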